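Controls read high when something else in the experiment provides what you withheld. Engineered bacteria given no acetate can still turn out nearly their full amount of acetoin and butanediol, the chemicals they are meant to make from it, because yeast extract in the broth serves as raw material.

Similarly, malaria parasites need glucose to release male gametes, yet do so normally in medium made without it. The standard 10% serum contains plenty. In each case, a complex supplement does the missing ingredient's work.

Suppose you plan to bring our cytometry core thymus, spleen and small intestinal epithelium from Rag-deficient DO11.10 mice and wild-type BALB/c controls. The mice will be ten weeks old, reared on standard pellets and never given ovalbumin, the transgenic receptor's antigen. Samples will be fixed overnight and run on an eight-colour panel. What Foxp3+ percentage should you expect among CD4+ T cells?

The complex mixture here is the gut's contents, where food or microbial antigens probably stand in for ovalbumin. Users expecting blank plots may therefore blame the antibody for a real population.

Expect essentially no regulatory T cells in the transgenic thymus and very few in spleen, but the intestinal percentage can be above wild type. This is not seen everywhere, so establish your own baseline for every tissue and diet, with counting beads for absolute numbers. Don't assign origin from Helios, Neuropilin-1 or DNA demethylation, which can all match thymic Tregs. Before rejecting a gut population, check that it bears the transgenic receptor, is missing from the thymus, and is smaller, though probably still present, on purified casein diet.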